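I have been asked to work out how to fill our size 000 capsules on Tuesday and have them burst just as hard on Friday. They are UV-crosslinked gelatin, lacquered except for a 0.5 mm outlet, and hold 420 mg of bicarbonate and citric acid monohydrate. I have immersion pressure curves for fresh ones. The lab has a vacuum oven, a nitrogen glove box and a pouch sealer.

The oven tempts me, but the monohydrate's water helps drive the reaction. Without it, gas comes slowly while the soaking outlet apparently loses strength, and I could forfeit around 60% of the burst pressure. I will leave the acid alone and do the mixing, filling and foil sealing in the glove box at 15–19% relative humidity. The pouches stay at room temperature without desiccant. Friday's capsules should fire later but about as hard, which I will verify because the evidence is slim. Should constant timing demand dried acid, the outlet will need enteric protection while pressure builds.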